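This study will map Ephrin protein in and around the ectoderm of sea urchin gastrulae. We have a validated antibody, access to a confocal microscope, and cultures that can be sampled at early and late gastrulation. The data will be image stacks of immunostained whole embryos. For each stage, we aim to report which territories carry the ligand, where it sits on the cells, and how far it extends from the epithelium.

These stacks will record only the ligand on structures that survive fixation. Most Ephrin signal lies on cytonemes, actin-containing threads 0.1–0.2 µm wide that extend up to 15 µm from the basal ectoderm into the blastocoel. Cold methanol loses them, as does formaldehyde in seawater or ordinary buffer. The right territory still stains, so the ligand convincingly appears restricted to cell bodies. We will therefore fix in PEM, a PIPES, EGTA and magnesium buffer that preserves the threads, probably by removing calcium and stabilizing the cytoskeleton.

1. We will prepare fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8.
2. Live embryos will be concentrated and drained of as much seawater as possible, since its calcium consumes EGTA.
3. They will settle in at least 20 volumes of fixative for 20 minutes at room temperature, followed by gentle PBS washes, blocking and staining.
4. Confocal sections will show the ectoderm in profile with at least 15 µm of blastocoel. Distances will be measured from the basal surface, located by DIC.
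5. Ephrin-positive threads will be checked for actin. Ventral ectoderm, which has cytonemes without Ephrin, will be the negative control.
6. Live imaging of membrane GFP or Lifeact-GFP will test whether the projections precede fixation.

The buffer and duration have worked in these embryos, but the concentrations, volumes and temperature are conventional starting values. Before committing antibody, we will stain spare embryos with phalloidin, comparing seawater formaldehyde against PEM fixative with and without 0.2% Triton X-100. We will select for long basal projections and an intact blastocoel, since good overall shape does not demonstrate preservation.

Intensities will be compared only among identically fixed samples. Our report will note that support for the fixative is qualitative, from one ligand in one species, and that localization cannot show that signaling requires cytonemes.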